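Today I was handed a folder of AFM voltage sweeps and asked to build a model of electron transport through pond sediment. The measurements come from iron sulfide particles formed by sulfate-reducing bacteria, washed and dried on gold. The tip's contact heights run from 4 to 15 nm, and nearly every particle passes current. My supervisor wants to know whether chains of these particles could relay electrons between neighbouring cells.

The natural first step is to average the slopes and make each particle a resistor in a network. But that assumes the current belongs to the mineral. At heights under roughly 20 nm, leakage to the gold can give convincing curves on insulators too, far outside tunnelling range. My model could predict a relay from an artefact.

The evidence on that range is inconsistent, and some instruments lose the signal by a few nanometres. I therefore need standards on ours first. I will measure vaterite and gold particles covering the same heights, keeping substrate, probe type, drying and settings unchanged. Each sweep gets a height, calculated as contact z minus substrate z, and a slope fitted around zero volts. Plotted together, these will reveal above what height vaterite is lost in noise while gold remains strong.

Only sulfide points beyond that boundary can justify conducting links. Otherwise, I will mark the assumption untested and look for thick, unbroken mineral, avoiding loose aggregates with poor contacts. Even a positive result supplies no absolute conductivity, so the model's resistances must come from separate measurements.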